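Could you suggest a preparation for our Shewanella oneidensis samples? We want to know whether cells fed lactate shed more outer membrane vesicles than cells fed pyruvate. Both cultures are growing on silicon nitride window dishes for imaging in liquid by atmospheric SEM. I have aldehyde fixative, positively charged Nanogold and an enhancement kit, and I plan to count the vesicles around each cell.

Add a membrane counterstain before counting. Gold alone outlines cells but can leave vesicles indistinct, probably because they collect too little metal.

After fixation, labeling and enhancement, work in a hood and wash between reagents. Apply 2% osmium tetroxide with 1.5% potassium ferricyanide in calcium-containing cacodylate (20 minutes), 1% thiocarbohydrazide (20 minutes), 2% osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes).

Support is qualitative and from one other species, so check purified Shewanella vesicles with and without counterstain.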